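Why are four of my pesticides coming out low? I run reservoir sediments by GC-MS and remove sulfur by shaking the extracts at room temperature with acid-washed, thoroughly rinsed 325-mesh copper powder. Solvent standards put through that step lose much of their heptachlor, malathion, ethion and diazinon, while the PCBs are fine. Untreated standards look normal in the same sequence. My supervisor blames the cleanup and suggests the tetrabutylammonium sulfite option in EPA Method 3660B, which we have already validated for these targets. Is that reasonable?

Selective losses like these arise when a reactive metal surface attacks susceptible pesticides along with the sulfur, leaving sturdier compounds such as PCBs alone. Your normal untreated standards point away from the instrument, and losses in clean solvent cannot be blamed on sediment.

The method's warning about copper can mislead when people extend it to coarse, 10–40 mesh granules, which generally spare these pesticides in solvent when activated, well rinsed and used cold. Your copper is 325 mesh, meaning particles of about 45 µm or less. That is fine powder, so the warning applies as written and your supervisor's reading is sound.

Go ahead with your validated sulfite procedure, starting from untreated extract or freshly extracted sediment. Include the usual treated blank and spikes, and add internal standard after cleanup. For each pesticide, divide the normalized treated response by the normalized untreated response and multiply by 100. Subtract native residues when assessing the matrix spike, and make sure the sulfur peak at m/z 64 and 256 has gone before reporting.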